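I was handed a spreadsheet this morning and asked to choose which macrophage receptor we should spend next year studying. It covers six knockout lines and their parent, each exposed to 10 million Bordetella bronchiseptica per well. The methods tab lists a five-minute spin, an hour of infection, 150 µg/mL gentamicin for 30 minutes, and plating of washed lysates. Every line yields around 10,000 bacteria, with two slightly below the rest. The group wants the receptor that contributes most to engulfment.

I need to ask what losing an important receptor would look like here. If real uptake is about 0.01%, the parent holds 1,000 bacteria. Add 9,000 external survivors, and a knockout that halves uptake only moves the total from 10,000 to 9,500. This dose could allow such a background, so I cannot choose yet.

My first job is to find a concentration that clears the whole inoculum in medium without macrophages. I will try 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C, wash, and plate each sample in full. I want the lowest dose that stays colony-free on repetition. My guess is 1 mg/mL, but that has little support across strains.

The spin has to go as well, since it accelerates necrosis and exposes engulfed bacteria to the drug. I will let about 100 bacteria per cell settle for an hour, cutting back if lactate dehydrogenase release exceeds uninfected controls. Then I can rank the lines by recovered count divided by input, and check the leading candidates with inside/outside staining.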